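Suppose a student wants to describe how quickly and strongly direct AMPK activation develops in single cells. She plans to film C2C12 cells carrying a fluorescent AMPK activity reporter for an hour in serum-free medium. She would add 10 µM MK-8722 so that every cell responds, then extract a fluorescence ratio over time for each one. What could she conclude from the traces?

Such traces arise when AMPK phosphorylates the reporter and changes its fluorescence. The reporter responds whether the drug or an energy shortage activated the kinase.

**1. Would her traces represent direct activation alone?**

She could not claim that. An hour at 10 µM cuts respiration and mitochondrial ATP production in these cells without apparent cell loss. That probably raises AMP, adding indirect activation.

**2. Would a flat trace in AMPK knockout cells settle the matter?**

No. Removing AMPK abolishes the reporter's response to both routes.

**3. How should she choose a concentration?**

She should try 1 µM first, which spares respiration. To check signalling, she should blot phospho-ACC and AMPK phospho-Thr172 after vehicle and 0.1, 0.3, 1, 2.5 and 10 µM, holding DMSO constant and including phenformin as a stress reference.

If ACC phosphorylation saturates before Thr172 rises, she films at the first saturating dose. If they rise together, she measures AMP/ATP at the lowest strongly signalling dose. A raised ratio means using less drug or another activator, and an unchanged ratio means provisionally adopting that dose for filming.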